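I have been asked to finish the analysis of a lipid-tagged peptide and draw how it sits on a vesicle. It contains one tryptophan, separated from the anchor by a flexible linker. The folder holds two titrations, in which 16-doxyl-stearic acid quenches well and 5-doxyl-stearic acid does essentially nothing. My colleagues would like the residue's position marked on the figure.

My first impulse is to draw it in the core, but then why would 5-doxyl miss it? Buried tryptophans usually feel both probes. The 16-doxyl group wanders and probably snorkels up to the interface, so trusting its nominal position could put a surface residue 1–2 nm too deep. I won't calculate a depth. That explanation rests on limited evidence and doesn't fully account for the missing response, so I'll verify that both probes entered the vesicles.

What I need most is water accessibility. I'll titrate acrylamide with and without vesicles, excite at 290 nm, and fit I₀/I = 1 + Ksv[Q], with I₀/I the unquenched over quenched intensity and [Q] the acrylamide concentration. Burial should cut Ksv sharply, whereas a surface residue should keep roughly 60–100%. I need an untagged control because even a nonbinder can lose about a third.

Then I'll overlay the emission spectra. A blue shift with brightening would suggest burial. A peak around 350 nm, steady intensity or a red shift would suggest exposure. The tag may shield tryptophan within aggregates in buffer, so anchoring could even uncover it.

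Of course, a peptide that never bound would look exposed too. I'll label vesicles with di-8-ANEPPS and follow R, the 455/525 nm excitation ratio at 670 nm emission. The fit is R/R₀ = 1 + A[P]/(Kd + [P]), where R₀ is the ratio without peptide, [P] is peptide concentration, A is the limiting fractional change and Kd is the apparent dissociation constant.

If it binds and stays accessible, I'll draw the anchor inserted and the tryptophan at or just above the headgroups. I'll bury it only if strong protection and the spectra agree. Until then, my caption will call surface placement a working model and say that depth was not determined.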